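A honeybee trained on a scent mixture puts out its proboscis when offered the ingredients singly. At full strength all may work equally, although dilution reveals unequal learning. Probably even a poor memory suffices when the scent is strong.

In worm germ cells, detergent removes the nuclear lining once it has loosened. Partly defective mutants can pass this test, possibly because slight loosening is enough. Each test is so readily satisfied that weak and strong score alike.

**Worked case**

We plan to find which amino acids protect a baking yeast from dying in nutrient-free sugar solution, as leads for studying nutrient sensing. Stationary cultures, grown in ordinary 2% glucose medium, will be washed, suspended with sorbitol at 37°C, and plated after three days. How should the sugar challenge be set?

Sugar takes the place of scent or detergent, and a death process restrained by an amino acid resembles the poor memory or partial loosening. A heavy challenge could kill regardless, and good leads would be lost.

In a laboratory strain, doses with identical killing differ greatly in rescue. Death plateaus near 10 mM glucose, and 2% (110 mM) can mask roughly three logs of protection, for reasons still unproven. A baking strain may differ, so measure its curve at 0, 2, 4, 6, 8, 10, 20 and 110 mM. Verify that the plateau lies above the plating detection limit, and screen at the lowest dose that reaches it. Run 110 mM in parallel, and compare the two before calling any amino acid inactive.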